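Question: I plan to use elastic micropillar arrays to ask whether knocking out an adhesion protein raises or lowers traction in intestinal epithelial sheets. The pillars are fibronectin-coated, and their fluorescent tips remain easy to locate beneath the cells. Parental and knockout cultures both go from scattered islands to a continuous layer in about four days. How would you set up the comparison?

Best answer: People usually worry about tracking pillars through a cell layer, but your labelled tips take care of that. I'd think more about using a still-developing culture as a benchmark. If a benchmark wanders, a comparison made at one moment may not hold at another. Analytical chemists face this during long lipid runs: the calibration can drift, for no established reason, so identical samples read differently early and late. They deal with it by calibrating close to each sample.

Your parental cells are the calibration, and they could shift as the gaps fill. Kidney epithelial controls on gels can fall to little more than a third of their traction between 80% and 100% coverage, whereas MEK-inhibited cells stay level, partway between. That rests on one cell line and has no proven mechanism, so for your knockout on pillars it is only a suspicion. If it applies, though, you could call the same mutant weak on Wednesday and strong on Thursday.

One matched coverage can't reveal such a reversal. Measure both genotypes at about 80% and at complete closure, choosing seeding densities that get all four conditions ready at the same culture age. Start with two or three arrays each in three independent experiments. Average by array, then by experiment, and calculate ln(knockout/parental) for each state, with a confidence interval on the difference between states. Finally, plot absolute traction against coverage for each genotype. If only the parental line falls, report that the knockout lacks the fall at confluence.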